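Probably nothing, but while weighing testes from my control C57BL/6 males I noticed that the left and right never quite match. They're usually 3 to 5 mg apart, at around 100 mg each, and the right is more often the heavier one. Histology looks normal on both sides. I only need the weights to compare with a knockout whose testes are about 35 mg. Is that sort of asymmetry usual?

Yes, that's usual. A difference of 3 to 5% is ordinary in mice, and the right testis is often slightly heavier. With normal histology there's nothing to chase, and it's tiny beside the roughly 65 mg drop in your knockout.

Weigh both testes, trimmed of fat and epididymis in the same way, and use their mean as one value per mouse. Compare age-matched males, ideally littermates, and record body weight so you can show that the knockouts aren't simply smaller animals.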